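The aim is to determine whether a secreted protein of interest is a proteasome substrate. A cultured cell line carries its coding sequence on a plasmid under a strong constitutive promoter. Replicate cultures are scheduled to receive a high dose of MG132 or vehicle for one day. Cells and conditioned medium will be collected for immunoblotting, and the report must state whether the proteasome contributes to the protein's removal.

The conventional analysis reads the treated-to-vehicle band ratio as a measure of blocked degradation, which wrongly takes constant synthesis for granted. Under this exposure, even a constitutively driven transcript can decline, and protein can drop severalfold in cells and medium alike. Because that behaviour is not well established across systems, we will test for it.

Every protein ratio will be paired with a transgene mRNA ratio, calculated as 2^(−ΔΔCt). RNA will be DNase-treated, controls will omit reverse transcriptase, and reference genes must be stable at equal input. Protein will be quantified in lysate, medium and insoluble pellet.

We will also pilot 1–10 µM for 2–8 hours. The primary comparison will use the mildest treatment that raises polyubiquitin while sparing viability and transcript.

Increased protein with unchanged mRNA will count as consistent with stabilization. A decrease in both will be reported as inconclusive and will trigger a short chase. We will conclude in favour of proteasomal degradation if MG132 and epoxomicin each slow protein loss in viable cells.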